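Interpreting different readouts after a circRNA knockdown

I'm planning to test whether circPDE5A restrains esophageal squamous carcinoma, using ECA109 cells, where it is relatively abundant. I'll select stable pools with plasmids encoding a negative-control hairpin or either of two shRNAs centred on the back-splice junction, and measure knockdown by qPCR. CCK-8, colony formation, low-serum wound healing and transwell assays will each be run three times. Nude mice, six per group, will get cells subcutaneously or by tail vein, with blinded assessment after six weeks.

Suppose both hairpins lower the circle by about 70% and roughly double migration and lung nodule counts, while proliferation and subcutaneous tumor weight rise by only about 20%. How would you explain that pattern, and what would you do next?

The first alternative I would consider is that the hairpins also silence linear PDE5A, which shares the circle's exons. However, a guide centred on the back-splice junction has only about ten contiguous bases matching either corresponding site in the linear message, which is too little for efficient cleavage. Both hairpins would have to lower PDE5A substantially through weak partial pairing, so this is unlikely. The hairpins necessarily overlap and could share other off-targets, but shifting a guide changes its seed, making their agreement reassuring.

Faster growth could also inflate the migration and lung readouts. A 20% gain over several days cannot plausibly double migration in a short transwell or low-serum wound assay. It might bring a few more lung nodules above the detection limit, but the similarly small increase in subcutaneous tumor weight after six weeks argues against growth being the main cause.

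I would read the pattern as circPDE5A mainly restraining motility and lung colonization in ECA109 cells, with a modest effect on growth. Those processes are separable, and your culture and mouse results agree on the distinction. Tail-vein injection tests survival in the circulation, extravasation and outgrowth, so the claim does not yet cover escape from a primary tumor.

Next, I would rescue with a hairpin-resistant circle and overexpress it in a line with low endogenous levels, including linear PDE5A in the routine qPCR. Then use Matrigel invasion and early lung retention to locate the affected step, and junction-probe pulldown to look for the partners responsible.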